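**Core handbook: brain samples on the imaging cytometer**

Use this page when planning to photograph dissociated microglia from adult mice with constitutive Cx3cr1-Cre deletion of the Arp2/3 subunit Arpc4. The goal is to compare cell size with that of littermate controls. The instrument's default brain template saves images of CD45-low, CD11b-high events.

Images are saved only for events inside the acquisition gate. By conventional flow, these mutants' microglia remain CD45-low but form CD11b-high and CD11b-low populations, so the default template risks leaving one unphotographed.

1. Save all live, single CD45-positive events, because unsaved images cannot be recovered.
2. Exclude CD3, CD19, Ly6C and Ly6G during analysis to remove other leukocytes.
3. View the full CD11b range against littermates, since separation on this instrument could differ.
4. Report size and share for each population per mouse, so that both are represented.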